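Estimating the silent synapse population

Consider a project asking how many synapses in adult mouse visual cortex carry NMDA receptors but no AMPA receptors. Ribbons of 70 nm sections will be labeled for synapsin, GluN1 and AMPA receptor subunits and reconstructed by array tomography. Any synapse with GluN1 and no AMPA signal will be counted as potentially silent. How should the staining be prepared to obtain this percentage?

A hasty estimate would count every AMPA-bearing synapse that the stain missed as silent. Suppose that 90% of GluN1-positive synapses truly contain AMPA receptors and half of those go undetected. The apparent silent population becomes 55% instead of 10%.

Checking that AMPA puncta lie beside synapsin does not guard against this error. In mouse cortical arrays, certain validated glutamate receptor antibodies give a similar synaptic fraction from 1:25 to around 1:3000, yet reveal about two to eight times fewer synapses. Even 1:125 can forfeit close to half.

Titrate each receptor antibody at 1:25, 1:125 and 1:625 with unchanged synapsin staining and imaging. Divide detected synapses by tissue volume, and confirm that labeling clearly exceeds both a stain lacking that antibody and the overlap left after displacing synapsin by a few micrometres. Disregard fraction differences below about 15 percentage points.

For this project, use the weakest dilution that maintains each antibody's density. If AMPA detections are still climbing at 1:25, try a stronger stain before classifying any synapse as silent.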